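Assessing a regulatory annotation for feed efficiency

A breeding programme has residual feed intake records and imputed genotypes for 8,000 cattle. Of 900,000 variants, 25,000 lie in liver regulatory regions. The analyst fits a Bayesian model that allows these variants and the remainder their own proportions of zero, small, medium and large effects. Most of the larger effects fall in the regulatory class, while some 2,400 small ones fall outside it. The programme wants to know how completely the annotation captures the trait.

Reading the outside count as missed loci assumes that BayesRC puts effects in the right class. Small effects are poorly located, however, and can pass to the remainder's many substitutes in linkage disequilibrium (LD). Even a complete annotation may lose anything from a small fraction to most of its fitted effects. This range comes from cattle simulations with long-range LD, genotyped causal variants and effects that follow the model, so it supplies no correction factor. Step 3 below decides the interpretation.

1. Run several independent chains and tabulate mean counts by class and component. Agreement checks convergence only.

2. Calculate enrichment as (inside non-zero count / 25,000) divided by (outside non-zero count / 875,000). Leakage makes this ratio probably conservative.

3. Simulate phenotypes on the same 8,000 genotypes, preserving heritability and class sizes. Begin with every causal variant in the regulatory class, then shift increasing fractions outside. Refit replicates of each scenario and report all that reproduce the observed table. A match with the all-inside scenario means that the counts establish neither an outside contribution nor complete capture.

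4. Discount the small outside effects only if those simulations leak substantially. They may be real signal, leakage or both.

5. Approximate each class's variance by weighting its counts: 0.0001 × small + 0.001 × medium + 0.01 × large. Divide by the sum over classes to obtain shares. Discount the outside share only as far as the simulations justify.

6. Sum inclusion probabilities in windows of about 50 kb, since linked variants share signal. Well-supported large outside effects in weak LD with the annotation are better evidence of missed loci.

7. Compare validation accuracy against a model without classes. An annotation can be enriched and still bring no gain in prediction.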